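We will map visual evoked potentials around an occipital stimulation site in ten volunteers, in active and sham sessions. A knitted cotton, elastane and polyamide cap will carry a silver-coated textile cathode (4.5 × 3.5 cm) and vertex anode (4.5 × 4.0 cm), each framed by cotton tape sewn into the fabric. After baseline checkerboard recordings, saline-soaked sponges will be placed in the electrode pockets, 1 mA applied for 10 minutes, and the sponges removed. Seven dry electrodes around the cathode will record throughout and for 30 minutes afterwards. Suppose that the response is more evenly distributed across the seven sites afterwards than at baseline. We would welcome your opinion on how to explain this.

The obvious reading is that cathodal stimulation has redistributed the cortical response. However, the electrodes are framed only by absorbent cotton, with no waterproof barrier. Over ten minutes, saline can wick into the surrounding knit and hair, enlarging the cathode and electrically bridging the nearby recording sites. Bridged electrodes report similar voltages, and the fabric will stay damp after the sponges are removed. Because baseline was recorded dry, wetting alone predicts this result.

Saline bridging is the more likely explanation, and the same flattening after sham with wet sponges would support it. Seal the pockets with silicone and check impedances between electrodes before attributing any redistribution to the cortex.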